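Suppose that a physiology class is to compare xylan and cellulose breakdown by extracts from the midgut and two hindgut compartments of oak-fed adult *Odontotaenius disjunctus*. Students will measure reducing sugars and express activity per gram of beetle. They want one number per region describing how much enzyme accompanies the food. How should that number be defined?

A segment holds activity in its contents, C, and in its wall with whatever adheres to it, W. Homogenizing measures T = C + W. Writing the luminal share as s = C/T gives C = sT, so T is a dependable guide to the order of C when regions have similar shares.

In these beetles they don't. The midgut's share is about 0.2, whereas the hindgut's contents keep most of its activity. Set the whole midgut to 1, and its contents are about 0.2. The combined hindgut contents are roughly double that, or 0.4. The midgut thus leads on T and trails on C, with the hindgut's advantage firmer for xylanase than cellulase.

C must therefore be measured directly. Slit each segment in buffer at its own pH, opening the midgut's peritrophic membrane, and collect everything inside. Wood particles carry about half the anterior hindgut's luminal activity, so sonicate, centrifuge and extract the washed pellet too:

C = supernatant activity + pellet extract activity.

Whether W reaches food is unsettled. Report it separately, add the hindgut compartments, and rank by C.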